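Filtering seawater is meant to provide cell-free water for diluting samples in growth experiments. Yet the smallest microbes slip through standard sterilising filters. They add uncounted cells to the bottles and inflate growth estimates, while the community left on the filter is skewed toward larger types.

Rinsing soil minerals is meant to remove the salt used to separate them. It also removes part of their carbon, probably by loosening particles and dissolving organic matter, and some soils lose more than others.

Each operation looks like housekeeping, but sorts the very thing being studied. An insect laboratory can put that knowledge to use.

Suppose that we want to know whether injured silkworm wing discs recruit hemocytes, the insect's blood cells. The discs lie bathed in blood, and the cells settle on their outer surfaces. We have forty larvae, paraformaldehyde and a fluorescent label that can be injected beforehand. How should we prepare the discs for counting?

Any rinse will divide these cells by attachment, much as the filter divides microbes by size. Too much force could remove them all and suggest that injury does nothing. The soil analyst's solution is to stop rinsing, but here some loss may be desirable, since cells that merely happened to settle say little about recruitment.

Experience with fruit fly discs supplies the detail that analogy cannot. Unwashed discs carry wildly varying numbers, and vigorous washing leaves few. After three or four gentle washes, recruiting discs can retain clearly more than controls, probably because their hemocytes hold faster. The uneven loss is the signal.

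Laboratories' results are mixed, and silkworms need their own test. Fix for 30 minutes in 4% paraformaldehyde. Mount injured discs, controls and, if available, a known recruiter after each of zero to five gently rotated 10-minute washes. If controls become low and consistent while recruiting discs keep cells, use that wash number on a fresh batch.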